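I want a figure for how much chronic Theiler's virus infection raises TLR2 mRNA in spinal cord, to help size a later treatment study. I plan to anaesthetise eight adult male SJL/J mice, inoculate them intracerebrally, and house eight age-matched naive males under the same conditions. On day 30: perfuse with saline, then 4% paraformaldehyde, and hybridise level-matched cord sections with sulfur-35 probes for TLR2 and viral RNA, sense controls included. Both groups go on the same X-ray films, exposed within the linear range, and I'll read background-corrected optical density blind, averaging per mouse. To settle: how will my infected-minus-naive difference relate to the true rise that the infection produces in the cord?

Your infected-minus-naive difference should be a fair estimate of the rise that infection produces in the cord at day 30, in relative optical density units and subject to ordinary sampling error.

The groups do differ in more than virus, since only the infected mice are anaesthetised and injected, and a needle wound can induce TLR2 in microglia. To inflate your figure, though, that response would have to extend to the spinal cord and persist there for a month. The reaction to a small cerebral injection is concentrated around the track, peaks within days and largely subsides over the next couple of weeks, while the effects of anaesthesia pass sooner still. In SJL/J mice, by contrast, the cord is where the virus persists, and by day 30 it is sustaining microglial activation and macrophage infiltration there. Any remnant of the injection response should be negligible beside that, so naive mice are an adequate baseline for this purpose.

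The measurement should preserve the difference well. Shared films remove variation in exposure and development between groups, working in the linear range keeps density proportional to bound probe, and the sense controls show how much binding is nonspecific. Level matching and blind reading keep the sampling comparable, and averaging per mouse correctly gives you eight independent values per group. Expect low TLR2 signal in naive cords and a stronger, patchy signal in infected cords, broadly following the regions that contain viral RNA.

For sizing the treatment study, use the mean difference as the full infection-induced rise, decide what fraction of it a useful treatment should remove, and take the standard deviation from the infected mice, which will probably vary more than the naive ones.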